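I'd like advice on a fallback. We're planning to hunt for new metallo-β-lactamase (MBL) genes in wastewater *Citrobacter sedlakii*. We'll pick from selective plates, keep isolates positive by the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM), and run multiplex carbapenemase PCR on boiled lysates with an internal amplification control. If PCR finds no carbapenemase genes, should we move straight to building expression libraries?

Most people would blame inhibitors in the lysate, but your internal control will reveal those.

Look instead at how candidates qualify: a huge number of cells consumes something, and an additive stops them. Any screen of that kind can admit mediocre enzymes through abundance, and can mistake damage to the host for a clue to catalytic chemistry.

In your case, lost meropenem would be read as a carbapenemase, protection by EDTA as zinc dependence, and negative PCR as novelty. Keeping only the PCR negatives would concentrate any false positives, and you might spend months cloning in search of an absent gene.

Your species can pass both tests with nothing identified beyond SED-1, its chromosomal class A enzyme. The heavy inoculum allows meropenem breakdown, and EDTA may suppress the drug-exposed cells. There is little evidence yet on mechanism or frequency.

Before making libraries, measure carbapenem and ceftazidime-avibactam MICs. Then compare imipenem and imipenem-relebactam disks in the mCIM, with a serine control and an MBL control. Recovery of the zone argues for a serine enzyme. Sequence whatever remains unclear, looking for carbapenemases outside your panel and for extra read depth over the SED-1 gene.

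Keep the susceptible-looking candidates until this is done. IMP-27 is a real MBL that some PCR panels miss, and its producers can be susceptible to ertapenem and ceftazidime-avibactam, so drop an isolate only on inhibitor or sequence evidence.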